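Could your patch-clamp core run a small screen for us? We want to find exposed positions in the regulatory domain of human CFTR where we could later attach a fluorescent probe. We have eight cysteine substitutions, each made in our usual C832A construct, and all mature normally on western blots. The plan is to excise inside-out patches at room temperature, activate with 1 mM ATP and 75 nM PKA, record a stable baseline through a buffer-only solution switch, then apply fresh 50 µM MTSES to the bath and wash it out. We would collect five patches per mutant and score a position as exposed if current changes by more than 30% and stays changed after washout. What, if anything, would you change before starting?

Normal maturation makes gross misfolding unlikely, and your buffer switch covers flow artefacts and spontaneous rundown. Requiring persistence after washout should also exclude reversible pore block by the negatively charged reagent. What those steps cannot tell you is which cysteine reacted.

Fresh MTSES at 50 µM should modify a well exposed thiol within a minute or two. Much less would risk incomplete reaction, while much more would begin to reach rarely exposed sites, so I would keep that dose for finding labelling positions. Room temperature and 1 mM ATP are reasonable, and five stable patches should resolve a 30% change.

The PKA needs more thought. At 75 nM it probably holds activity near a plateau, but that plateau reflects a balance between phosphorylation and phosphatases in the patch. Remove active kinase and CFTR current generally falls, partly quickly and partly slowly. The catalytic subunit has a reactive cysteine near its active site, and MTSES would be in roughly 700-fold excess. Adding it could therefore amount to withdrawing PKA, causing a fall that outlasts washout and has nothing to do with your substitution. Your buffer switch would miss this.

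Simply removing PKA beforehand would trade that problem for a smaller, potentially drifting baseline. Restoring fresh kinase afterwards is more useful, because lost phosphorylation should recover while a modified channel stays modified. C832A also retains other native cysteines, so its response under this exact protocol is the proper reference.

I would run the screen with two changes. First, wash out into fresh ATP and PKA, free of reducing agent that could strip the adduct, and score only once current has settled. Second, interleave five C832A parent patches treated identically, requiring hits to differ clearly from them as well as passing your threshold. I am fairly confident that those hits will mark accessible positions, although the size of any kinase artefact is uncertain. A silent position will remain undecided, since an exposed cysteine can react without affecting gating, and could even be an excellent home for your probe.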